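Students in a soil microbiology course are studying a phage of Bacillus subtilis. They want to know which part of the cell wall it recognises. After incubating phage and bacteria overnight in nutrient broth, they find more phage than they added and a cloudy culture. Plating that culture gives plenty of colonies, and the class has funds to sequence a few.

**Most people would sequence those colonies first. Why might that disappoint?**
The broth never cleared. Ordinary cells with little exposed receptor may have swamped any mutants.

**What should come first?**
Test rich and minimal media using 10⁵ CFU/mL, with and without equally many phage. Seek visible clearing and a small ratio of infected to uninfected growth curve area over 24 hours.

**Can the class then return to broth?**
No. Preculture, select, purify and retest in the successful medium, or parents may look resistant. Support from other systems is mixed, so verify with a parental control.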